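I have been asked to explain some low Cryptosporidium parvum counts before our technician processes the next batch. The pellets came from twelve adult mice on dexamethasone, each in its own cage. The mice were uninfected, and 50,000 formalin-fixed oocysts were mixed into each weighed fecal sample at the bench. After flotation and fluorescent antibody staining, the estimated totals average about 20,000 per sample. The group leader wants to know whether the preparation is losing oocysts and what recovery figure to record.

A hasty answer would blame the individual cages and send us off to rehouse mice for nothing. Housing does matter when dexamethasone-treated adults are carrying an infection. Animals living alone can shed less often and far less heavily, and for a drug trial I would keep them in fours and separate them only to collect pellets.

These oocysts, though, went in by pipette. No infection had to take hold, so living alone could not have changed how many were in the tube. This is an ordinary recovery calculation.

I will divide each estimated total by the number added and report the mean and spread. On average, that is 20,000 divided by 50,000, or 40%. First I should recount the stock and check the dilution arithmetic, since an error in either would mimic a loss. If both hold, I will examine the discarded fractions to see where oocysts are going, and stain some stock directly to confirm that it labels well. The shortfall is a bench problem, and the cages can stay as they are.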